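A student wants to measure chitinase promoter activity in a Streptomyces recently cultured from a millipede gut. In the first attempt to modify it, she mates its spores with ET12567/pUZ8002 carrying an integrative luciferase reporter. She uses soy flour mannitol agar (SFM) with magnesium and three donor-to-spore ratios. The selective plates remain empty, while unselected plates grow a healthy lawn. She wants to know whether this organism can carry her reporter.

**1. What should she change first, and why?**

She should repeat the mating on casein starch agar and SFM in parallel, supplementing both with 10 mM MgCl₂. Ideally she would have begun that way. The lawn demonstrates only growth, and an unsuitable mating agar can give zero exconjugants at every ratio. Casein starch is not a proven winner for all isolates, so the direct comparison matters.

**2. Is her donor necessarily the best one?**

No. Unmethylated DNA is an advantage when the recipient restricts methylated DNA, and some Streptomyces do not. For those, methylating S17-1 may deliver more than ten times as many exconjugants. She should test both donors on both media, with plasmid-free controls.

**3. Suppose smooth, glistening colonies without spores emerge after a week. Are they contaminants?**

They may be exactly what she wants, since magnesium or calcium can temporarily give exconjugants this look. She should hold plates for ten days at minimum, subculture under selection without those supplements, and use PCR to show both junctions and loss of the unoccupied attachment site.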